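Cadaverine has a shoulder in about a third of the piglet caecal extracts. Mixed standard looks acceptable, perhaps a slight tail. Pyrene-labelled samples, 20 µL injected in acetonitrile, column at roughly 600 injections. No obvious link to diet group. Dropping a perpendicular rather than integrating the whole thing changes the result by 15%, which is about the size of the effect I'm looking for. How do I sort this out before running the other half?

My best bet is a second compound in some of the extracts, since a column or solvent problem should affect samples and standards more evenly. If your label is pyrenesulfonyl chloride, suspect histamine first. It can give three peaks, probably isomers, with the last just after cadaverine, so an earlier histamine peak doesn't rule it out. If your mixed standard contains histamine, that could explain its tail too. Your 20 µL of acetonitrile could be worsening the separation, with column wear third on the list.

Run labelled histamine alone against a reagent blank and see whether any peak matches the shoulder. Also reinject an affected extract at 5 µL. If the shoulder vanishes, it was solvent distortion or overload, so keep the smaller injection. If it stays in proportion, spike with enough labelled cadaverine to double the peak. The main peak growing alone confirms an interference and shows which is yours. If both grow, replace the guard, then the column.

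For an interference, halve the gradient slope around cadaverine and try 10 °C either side of your current temperature, aiming for resolution of 1.5. Check that you're detecting excimer emission near 480 nm, which suppresses monoamines but not doubly labelled histamine. Failing that, try methanol in the mobile phase or a phenyl-hexyl column, with LC-MS as the fallback. If you also report histamine, sum all its confirmed peaks in standards and samples.

Hold the remaining samples until the shoulder is resolved, because neither integration is reliable enough for a 15% effect. Rerun the first half too, as apparently clean peaks may hide the same compound, relabelling retained extract if stability is uncertain. Randomise diet groups across batches and inject a pooled affected extract every ten samples to check that the separation holds.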